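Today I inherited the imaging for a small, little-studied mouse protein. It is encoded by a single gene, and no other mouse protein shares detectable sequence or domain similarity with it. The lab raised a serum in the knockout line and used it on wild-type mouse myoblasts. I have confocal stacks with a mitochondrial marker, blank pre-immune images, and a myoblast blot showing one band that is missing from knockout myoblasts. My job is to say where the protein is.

When does a serum like this mislead people? It happens when the target belongs to a conserved family. The knockout host can make antibodies that bind the remaining members despite tolerance, and in cells with little target, an abundant relative in the same compartment can account for the image.

This protein has no relatives in the mouse, so there is no paralog to take its place. The blot also shows that it is present in the very cells that were imaged. I have no family members to quantify and nothing to adsorb the serum against, and the ordinary workflow applies.

I will check the channels for bleed-through, subtract background consistently and confirm that the pre-immune images used the same acquisition settings. Then I will measure overlap with the mitochondrial marker cell by cell and summarize it for each culture. If the signal follows the marker, I will report mitochondrial localization in myoblasts, with the blot and the control images included in the figure.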